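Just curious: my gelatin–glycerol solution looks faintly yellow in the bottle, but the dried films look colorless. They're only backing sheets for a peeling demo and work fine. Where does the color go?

The color is still there, just spread too thin to see. Gelatin naturally carries traces of yellowish compounds from its raw material and processing, and these absorb a little blue light. How yellow it looks depends on how much of that material the light crosses on its way to your eye.

In the bottle you're looking through several centimeters of solution, while a film is perhaps a tenth of a millimeter thick. Drying concentrates the color, but not nearly enough to make up the difference. If you pour a layer 2 mm deep from a bottle 6 cm wide, you're looking through a thirtieth as much gelatin, and evaporating the water doesn't change that amount.

Your films are perfectly normal, so carry on using them. If you'd like to see the yellow again, stack a few dozen offcuts on white paper or look into the end of a tightly rolled sheet.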